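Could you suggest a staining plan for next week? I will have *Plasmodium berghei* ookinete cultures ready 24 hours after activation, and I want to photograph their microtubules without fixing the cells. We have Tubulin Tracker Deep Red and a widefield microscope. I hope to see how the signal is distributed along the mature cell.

Give the ookinetes 2 minutes in 250 µg/mL lysophosphatidylcholine, wash them, and then stain at 1:2000 for 45 minutes at room temperature. The mature ookinete's membrane restricts this dye's entry, so direct staining, which suits early sexual stages, shows little or nothing even though microtubules are present. Expect only some treated cells to light up, and don't interpret the others as having lost microtubules. Results differ between labs, so stain an untreated half of your first culture too. Unless that half labels, keep the treatment, and report the fraction labeled with your images.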